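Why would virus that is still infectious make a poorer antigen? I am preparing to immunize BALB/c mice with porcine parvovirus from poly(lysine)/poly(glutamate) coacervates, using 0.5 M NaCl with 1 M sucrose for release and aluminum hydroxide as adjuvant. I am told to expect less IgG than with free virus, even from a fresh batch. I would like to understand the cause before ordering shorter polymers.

Do expect lower IgG, but the cause is unsettled, because several extras accompany your virus. The polypeptides might cover epitopes or compete for alum. Salt and sucrose might impair the adjuvant. Your release recipe also leaves some coacervate intact, which might keep antigen unavailable. Good infectivity excludes none of these.

Before any storage work, compare IgG from your unheated preparation with IgG from free virus in buffer and in release solution, at matched doses. A drop with release solution alone points toward trying dilution or exchange first. Hold the polymer order until you have that comparison.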